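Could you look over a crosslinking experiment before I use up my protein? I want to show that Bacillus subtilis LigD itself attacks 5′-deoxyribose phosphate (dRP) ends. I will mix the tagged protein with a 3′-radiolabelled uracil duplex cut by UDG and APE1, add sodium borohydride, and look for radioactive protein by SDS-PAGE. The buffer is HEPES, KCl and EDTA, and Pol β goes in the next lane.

What catches my eye is that your DNA has a one-nucleotide gap and nothing in the tube lets LigD fill it. Trapping should be done on a substrate that supports activity, and LigD detectably removes dRP only after filling. Pol β has no such need, so its band would not validate an empty LigD lane.

I would change the DNA. Anneal two abutting strands that leave no template base unpaired, with one additional, unpaired, 5′-phosphorylated deoxyuridine on the 3′-labelled downstream strand. UDG alone produces a dangling dRP that LigD can attack without metal. To keep your present duplex, replace the EDTA with about 0.6 mM MnCl₂ and 10 µM templated dNTP.

Confirm release by urea-PAGE first. Then trap with fresh borohydride while the reaction is under way, since reducing the DNA beforehand makes the sugar unreactive. Run tagged and tag-cleaved LigD side by side, because a shifted adduct distinguishes your protein from a contaminant.

Keep an unfilled sample too. The requirement comes from endpoint release gels, which do not establish which step stalls.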